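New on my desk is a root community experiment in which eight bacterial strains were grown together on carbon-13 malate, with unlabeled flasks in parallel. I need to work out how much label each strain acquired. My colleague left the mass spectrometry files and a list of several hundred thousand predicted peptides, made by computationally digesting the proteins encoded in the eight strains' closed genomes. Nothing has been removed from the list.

I'll search the complete list, with contaminants and decoys added, at the usual 1% false discovery rate. It needs no pruning.

The words "predicted peptides" did make me pause. When predictions come from de novo sequencing, they include near misses that share a real peptide's mass and were shaped to fit the observed fragments. Those can take spectra from the right answer, and the loss can't be repaired by filtering hits. With that sort of list, I would begin by keeping Casanovo scores above 0.99.

These sequences, though, were derived from finished genomes without reference to any spectrum, and every strain is covered. Most entries will never be detected, but their chance matches are what decoys are meant to model. Shortening the list would mainly risk losing real identifications.

After the search, I'll use the unlabeled flasks as references and calculate incorporation in MetaProSIP. For each strain, I'll summarize only the peptides unique to it, counting leucine and isoleucine as the same, and check that the replicate flasks agree.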